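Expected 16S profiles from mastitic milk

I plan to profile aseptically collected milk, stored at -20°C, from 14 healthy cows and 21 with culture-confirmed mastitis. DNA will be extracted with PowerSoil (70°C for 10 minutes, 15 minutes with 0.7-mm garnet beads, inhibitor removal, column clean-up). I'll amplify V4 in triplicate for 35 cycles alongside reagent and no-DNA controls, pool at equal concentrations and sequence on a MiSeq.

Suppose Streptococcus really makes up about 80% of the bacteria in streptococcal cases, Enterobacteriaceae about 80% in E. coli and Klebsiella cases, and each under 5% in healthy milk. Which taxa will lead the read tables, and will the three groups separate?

Streptococcus should lead the streptococcal cases, Enterobacteriaceae should lead the E. coli and Klebsiella cases, and healthy milk should give a mixed, variable profile with neither consistently dominant. The three groups should separate clearly on an abundance-based measure such as Bray-Curtis, with lower diversity in both mastitis groups.

The step most likely to distort the proportions is lysis, because streptococci have tougher walls than coliforms. However, heating followed by 15 minutes of bead beating should open a substantial share, and an 80% majority leaves a wide margin. As a rough illustration, recovering streptococcal DNA half as efficiently as everything else would still give 67% of reads, and even a fivefold disadvantage would give about 44%. Differences in 16S copy number and bias over 35 cycles will also move the percentages, but are unlikely to displace the leading taxon.

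Healthy milk contains little bacterial DNA, so its reads will probably include skin, teat and environmental organisms alongside reagent contaminants, which your controls will help identify. Equal pooling can give these samples similar read counts despite their much lower bacterial loads, but it will not make them resemble samples dominated by one pathogen.

V4 does not reliably resolve all enterobacterial genera, so summarize the coliform cases at family level. On the ordination, expect a streptococcal cluster, a coliform cluster and a looser spread of healthy samples.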